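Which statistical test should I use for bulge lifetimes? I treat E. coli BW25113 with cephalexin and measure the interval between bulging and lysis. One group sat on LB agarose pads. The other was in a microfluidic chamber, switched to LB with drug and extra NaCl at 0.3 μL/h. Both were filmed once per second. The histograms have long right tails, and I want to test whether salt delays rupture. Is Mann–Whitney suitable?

A distribution-free test with bootstrap intervals suits these roughly exponential times, but no test can isolate salt from those two groups. They also differ in flow, and even a rate as low as yours can prolong bulge survival.

Bulges normally burst because their tension rises as they enlarge. Flow can break them off the cell, leaving spheres that no longer grow and so last longer.

First, run your chamber at 0.3 μL/h with the same cephalexin and switch, leaving out the added NaCl. That is the group to test salt against.

Next, rewatch the movies. Label each bulge as ruptured while attached, detached, or censored because it left view or outlasted filming. A visible gap or independent motion indicates detachment. Report how often it happens in each group and present lifetimes with and without those bulges. Keep it as a competing outcome, because deleting detached bulges preferentially removes long survivors.

How much delay detachment explains is unsettled. Plot radius against time for your right tail and look for growth ending at separation.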